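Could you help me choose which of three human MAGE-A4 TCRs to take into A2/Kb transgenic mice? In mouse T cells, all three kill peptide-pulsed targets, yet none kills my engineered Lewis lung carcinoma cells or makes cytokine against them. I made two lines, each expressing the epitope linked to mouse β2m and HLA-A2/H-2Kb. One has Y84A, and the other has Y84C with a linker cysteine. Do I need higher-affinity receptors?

Results like these arise when functional receptors meet a construct that does not present its peptide recognizably. Your lines share mouse β2m and an altered position 84, a combination that can silence this chimera altogether. They cannot rank your TCRs, so rebuild the target first.

1. Fuse the human β2m leader directly to the epitope, then append 15 glycine-serine linker residues without cysteine, mature human β2m, 20 more linker residues and membrane-anchored A2/Kb. Leave Y84 intact and add H74L, using mature numbering.
2. Make a counterpart with an unrelated peptide, and verify surface human β2m on both.
3. Repeat killing and cytokine measurements, including undiluted supernatant. Run pulsed cells with untethered A2/Kb alongside, using IFN-γ pretreatment if HLA is low.
4. Add a barely binding TCR to reveal whether excess antigen hides differences between candidates.
5. Check growth against parental tumor in your transgenics before treatment.

Support for this design covers few settings, and the decisive change remains unidentified. Should your epitope still fail, vary β2m origin separately from the groove substitutions.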